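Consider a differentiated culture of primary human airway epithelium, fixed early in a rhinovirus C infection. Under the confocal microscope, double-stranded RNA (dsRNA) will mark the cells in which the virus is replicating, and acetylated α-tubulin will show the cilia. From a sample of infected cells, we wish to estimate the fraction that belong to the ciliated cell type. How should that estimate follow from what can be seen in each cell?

Estimate the fraction from FOXJ1 staining, and treat cilia as a second variable. The reason lies in how each signal arises.

FOXJ1 is a nuclear transcription factor that drives motile ciliogenesis and appears before cilia do. A tuft requires something more, namely assembled cilia at the apex at the moment of fixation. Let p be the fraction of infected cells in the ciliated lineage, and q the fraction of those that have a tuft. Tuft scoring returns p × q, which equals p only when q is 1.

In healthy-donor tracheobronchial cultures infected with RV-C15 for 12 hours at 34°C, dsRNA is mainly in FOXJ1-positive cells, and only some are tufted. Thus q is below 1, and the share p × (1 − q) is wrongly called non-ciliated. Infection might displace apical tubulin, or some cells might not yet have grown cilia, but the algebra is the same. As the basis is images with no cell counts, and labs report different outcomes, measure q in your own cultures.

1. Stain infected cultures and matched mocks for dsRNA with J2 (IgG2a) and for FOXJ1 with 2A5 (IgG1), using isotype-specific secondaries. Add directly conjugated anti-acetylated α-tubulin last, then Hoechst.
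2. Record confocal stacks at 1 µm steps, and match each nucleus to its cytoplasm and apex in orthogonal views.
3. Sort the N infected cells into four groups: a with both FOXJ1 and a tuft, b with FOXJ1 only, c with a tuft only, and d with neither.
4. Calculate p = (a + b)/N and q = a/(a + b). The share that tuft scoring misses is b/N.
5. Inspect c. A large value means that FOXJ1 is missing ciliated cells and another lineage marker is required.

Expect a + b to make up most of N, with c small. On that result, report (a + b)/N as the ciliated-lineage fraction and (a + c)/N as the fraction bearing cilia.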